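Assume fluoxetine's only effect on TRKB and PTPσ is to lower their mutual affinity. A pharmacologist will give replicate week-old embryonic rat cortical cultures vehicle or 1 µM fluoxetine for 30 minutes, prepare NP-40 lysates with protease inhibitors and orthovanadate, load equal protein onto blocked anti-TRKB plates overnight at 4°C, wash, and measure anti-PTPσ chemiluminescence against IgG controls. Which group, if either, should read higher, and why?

The plate captures TRKB, so signal above the IgG background reports PTPσ that remains associated with it. Lower affinity means fewer complexes at lysis. Some will dissociate during incubation and washing, but both groups receive the same handling.

Shedding or internalisation of PTPσ could mimic weaker binding only if fluoxetine separately caused them, which the stated assumption excludes. NP-40 also extracts internalised protein, so leaving the surface would not itself hide PTPσ. With equal protein loaded, the wells should capture similar amounts of TRKB, carrying less PTPσ after fluoxetine. The vehicle group should therefore read higher.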